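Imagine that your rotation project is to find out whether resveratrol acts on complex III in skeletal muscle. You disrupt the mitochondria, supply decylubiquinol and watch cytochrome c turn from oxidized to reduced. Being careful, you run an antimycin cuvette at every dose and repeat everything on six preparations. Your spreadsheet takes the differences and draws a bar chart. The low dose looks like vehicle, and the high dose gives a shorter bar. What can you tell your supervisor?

Very little so far, because there are two ways to shorten that bar. It shows S = T − B, the total minus the antimycin background. You can lower T, or you can raise B.

Resveratrol has redox chemistry of its own. A side reaction competing for the substrates may run faster once you block the enzyme, so even your carefully matched cuvette can take away too much.

So draw three curves against dose, T, B and S, using initial rates in the same absolute units. Compare each preparation with its own vehicle, add confidence intervals across preparations, and ask which curve moved. Did T drop while B stayed put? That supports inhibition. Did B climb while T held, with a tight interval? Suspect nonspecific electron transfer. Did they move toward each other? You may have both.

Whenever B climbs, try resveratrol without mitochondria on each substrate and on the pair, remembering that some bypasses need membranes. Measure oxygen consumption too, since real inhibition could be hiding underneath. The evidence on mechanism and threshold is slim, so let your own curves tell you where trouble begins.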